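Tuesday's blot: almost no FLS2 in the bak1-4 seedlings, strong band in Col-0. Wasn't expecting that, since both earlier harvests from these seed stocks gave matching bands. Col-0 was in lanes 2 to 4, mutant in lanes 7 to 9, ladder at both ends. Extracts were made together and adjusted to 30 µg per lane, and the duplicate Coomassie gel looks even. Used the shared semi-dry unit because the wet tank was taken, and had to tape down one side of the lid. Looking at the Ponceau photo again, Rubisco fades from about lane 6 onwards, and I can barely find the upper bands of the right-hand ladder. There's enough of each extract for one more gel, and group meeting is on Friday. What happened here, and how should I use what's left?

This was almost certainly uneven transfer, probably because the taped lid gave poor contact on one side. Rubisco and the ladder both fade on the side holding your mutant samples, and genotype cannot affect a ladder. With an even Coomassie gel and two earlier matching harvests, this blot gives no reason to think FLS2 is reduced in bak1-4.

Use the remaining extract only when you have the wet tank, so book it now. Load 30 µg again, alternating Col-0 and mutant lanes, with ladder at both ends. Use the transfer conditions that worked before. Otherwise, for FLS2 at roughly 175 kDa, an 8% gel transferred overnight at 30 V and 4 °C in Tris-glycine with 10% methanol is a good choice. Transferring by Wednesday night leaves Thursday for antibodies.

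Check the Ponceau before blocking, looking for even Rubisco and upper bands in both ladders, and stain the gel for leftover protein. If the tank is unavailable, borrow another and test it with ladder and spare lysate first. Don't try to rescue Tuesday's blot by normalising to Rubisco, since large proteins transfer differently.

I'd expect matching bands again. If the repeat isn't ready on Friday, show the earlier harvests and call this one a failed transfer. Report the lid, too, before it costs someone else a blot.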